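Calcium indicators are meant to report when neurons fire. In the mouse dentate gyrus, however, strong viral expression of a slow, sensitive indicator makes the cells more excitable, possibly by buffering calcium, and can bring on seizures weeks later.

Fly anatomists use genetic driver lines to light up chosen neurons. A driver can apparently stunt the branches it reveals, possibly through toxicity, and examining more brains only repeats the error. In both fields, the label helps to set the supposedly normal state.

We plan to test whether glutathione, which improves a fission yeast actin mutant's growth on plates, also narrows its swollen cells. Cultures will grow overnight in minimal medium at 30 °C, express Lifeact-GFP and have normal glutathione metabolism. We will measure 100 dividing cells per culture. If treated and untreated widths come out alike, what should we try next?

Both groups grow with a label bound to the machinery under test. Such a label can move the control, leaving a treatment less to change. Here Lifeact corresponds to the indicator or driver, and width to firing or branch length. Unlike those labels, it can make cells look healthier, because it can partly correct an actin mutant's shape. Real rescue could therefore be dismissed. The evidence comes from one mutant, so test for masking before accepting the negative result.

1. Grow wild type and mutant, each with and without Lifeact-GFP and glutathione. Confirm the growth benefit in these cultures.
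2. Stain with calcofluor and measure width at the septum.
3. Calculate rescue as untreated minus treated width for each replicate. Subtract tagged rescue from untagged rescue, and give a confidence interval.
4. If the reporter shifts baseline or response, use untagged cells and view actin with phalloidin.
5. Repeat after deleting a glutathione-degrading dipeptidase, including untreated double mutants. This can expose hidden rescue, and a stronger effect suggests that intact glutathione acts, rather than its nutrients.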